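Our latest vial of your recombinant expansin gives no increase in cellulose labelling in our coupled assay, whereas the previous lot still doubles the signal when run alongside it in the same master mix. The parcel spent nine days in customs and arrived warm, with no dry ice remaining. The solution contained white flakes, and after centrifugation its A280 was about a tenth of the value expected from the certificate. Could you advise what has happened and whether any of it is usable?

The expansin has most likely denatured and aggregated during the warm transit, and the vial should be replaced. The flakes and low A280 indicate that about 90% has precipitated, while the good result with your previous lot shows that the assay is working.

I would not use any of it for experiments. The supernatant may contain a little active protein, too dilute to register at your usual volume, but its A280 could equally come from damaged protein or small aggregates. The flakes are unlikely to regain activity on mixing or warming, and refolding them would give material of uncertain potency.

Please send us the lot and order numbers, tracking record, A280 reading and a photograph so that we can take up a replacement and check the lot's release data. Keep the vial refrigerated meanwhile. For the next shipment, ask for a courier service that replenishes dry ice, and have the import paperwork cleared beforehand.

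Your previous lot is the best stopgap, but save a little to compare with the replacement. If you are running out, spin the affected supernatant again and test it against the old lot at equal measured protein concentration, with a matched BSA control. Comparable stimulation would justify using it for pilot work only.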